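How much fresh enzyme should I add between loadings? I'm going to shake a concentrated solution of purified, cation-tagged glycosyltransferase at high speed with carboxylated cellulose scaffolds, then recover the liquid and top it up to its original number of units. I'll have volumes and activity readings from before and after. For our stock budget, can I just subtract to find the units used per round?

Each reading comes from the working enzyme dissolved in your sample, so units per milliliter times volume gives the activity available in the liquid at that moment. The difference between your two totals is everything the loading step took out of use.

That difference causes problems when people read it as the amount of enzyme attached. In a system like yours, with heavy loading and fast shaking, the share of activity that disappears is about twice the share of protein. Anyone quoting a binding yield or the effectiveness of bound enzyme therefore needs a protein balance too.

You are asking how many units need replacing, though. A unit is gone from your liquid whether it was bound or inactivated, and it takes the same amount of stock to replace. A protein assay wouldn't change that answer.

So yes, subtract. Assay both samples under the same conditions, using the volume you actually recover for the final total. Budget A₀ − A₁ units for that round, and divide this by your stock's units per milliliter to get the volume to add.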